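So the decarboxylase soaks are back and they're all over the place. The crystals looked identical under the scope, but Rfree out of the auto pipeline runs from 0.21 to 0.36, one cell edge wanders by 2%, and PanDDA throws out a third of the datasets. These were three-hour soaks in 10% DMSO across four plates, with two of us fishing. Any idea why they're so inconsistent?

My best bet is uneven dehydration during soaking and fishing. Open drops lose water within minutes, and a 2% cell change is enough to upset both refinement against one reference and PanDDA's map comparison. Next is DMSO damage, especially if mixing was uneven, followed by differences in cryoprotection or two crystal forms that look alike.

Plot that cell edge, resolution and Rfree against plate, fisher and harvest order. Drift with time since opening suggests drying, a split by person suggests handling, and a split by plate suggests solutions or actual soak time. Two tight clusters unrelated to any of these suggest distinct packing states.

You can probably rescue many datasets. Cluster by cell, refine a reference from the best crystal in each group, and rerun the pipeline and PanDDA separately, aiming for at least 30 datasets per group. If good data still give high Rfree, check the space group and indexing, then run molecular replacement. Read PanDDA's rejection reasons before loosening any cutoffs.

Before the next batch, compare 0, 5 and 10% DMSO for one and three hours, with about four crystals per condition split between you. Expose only one drop at a time, keep the air around it humid, and stagger soaks so fishing doesn't extend them. If even untreated crystals vary, seed from a single good crystal to favour one form.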